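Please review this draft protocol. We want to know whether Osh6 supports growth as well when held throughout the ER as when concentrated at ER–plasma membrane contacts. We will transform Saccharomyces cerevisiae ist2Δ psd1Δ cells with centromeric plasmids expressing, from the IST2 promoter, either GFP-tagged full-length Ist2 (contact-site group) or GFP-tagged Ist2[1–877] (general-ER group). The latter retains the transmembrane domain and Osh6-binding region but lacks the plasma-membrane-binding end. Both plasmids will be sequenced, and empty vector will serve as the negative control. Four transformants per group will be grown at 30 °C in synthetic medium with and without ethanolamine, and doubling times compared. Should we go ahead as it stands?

I want to know whether these constructs really put Osh6 in two different places. The growth assay itself makes sense. Without Psd1, cells rely on phosphatidylserine transport toward Psd2 to make phosphatidylethanolamine, and ethanolamine bypasses that need. Empty vector establishes the available range of rescue. Deleting IST2 removes any native partner that could carry the truncation to contacts, while sequencing and four transformants cover cloning errors and most clonal variation. GFP is shared by both groups, and full-length rescue will show whether it is tolerated.

The harder issue is what the truncation retains. Removing the basic end eliminates Ist2's own plasma membrane anchor, but much of the yeast ER remains cortical, held there by Scs2, Scs22 and the tricalbins. The truncated protein can diffuse into those contacts. It also keeps a long, flexible tail carrying Osh6, which is itself a membrane-binding protein that must engage the plasma membrane to exchange phosphatidylserine for PI4P. Osh6 could therefore act as a replacement anchor, concentrating the truncated Ist2 at the very sites it is meant to leave.

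I don't know whether that interaction is strong enough to do so, but nothing in the protocol would reveal it. Equal doubling times could mean that concentration at contacts is unnecessary, or that both groups still concentrate Osh6 there. Slower growth could reflect lower abundance of the truncation, despite the shared promoter. Neither ethanolamine nor empty vector resolves these alternatives.

I would not go ahead as it stands, because the general-ER group risks being so only in name. I would first image both GFP constructs with red-tagged Osh6 in this strain without ethanolamine, comparing total GFP and cortical versus perinuclear signal against a general ER marker. If abundance is similar and the truncation spreads Osh6 through the ER, the growth comparison can proceed. If Osh6 stays cortical, that construct needs redesigning.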